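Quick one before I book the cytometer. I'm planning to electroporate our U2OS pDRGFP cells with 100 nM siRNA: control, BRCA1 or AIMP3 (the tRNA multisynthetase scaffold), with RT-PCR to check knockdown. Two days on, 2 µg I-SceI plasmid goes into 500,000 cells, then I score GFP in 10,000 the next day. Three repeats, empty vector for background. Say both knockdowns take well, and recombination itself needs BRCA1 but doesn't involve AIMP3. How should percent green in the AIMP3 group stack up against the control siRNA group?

A cell turns green only if it takes up the plasmid, makes I-SceI, repairs the cut by gene conversion and accumulates enough GFP to cross the gate. AIMP3 could therefore affect the score without participating in recombination.

The most relevant route is translation. AIMP3 associates with methionyl-tRNA synthetase and helps deliver initiator tRNA, so depletion could reduce production of both endonuclease and GFP. Scoring after only a day makes such delays more visible. However, mimicking a BRCA1-like defect would require a substantial fall in cutting, or enough dimming to push most positive cells below the gate. AIMP3 is a noncatalytic accessory protein, the synthetases remain active, and siRNA leaves residual protein. With strongly expressed I-SceI and a readout that counts positive cells rather than their brightness, a modest slowdown should have only a modest effect.

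The handling also matters. Electroporation, 100 nM siRNA and a later DNA transfection can stress cells and reduce the S/G2 population in which recombination occurs. The control siRNA group receives the same treatment, though, and has the same two days to recover. These steps should mainly affect the absolute yield. A difference between groups would require sequence-specific toxicity or arrest, which nothing given suggests. Dead cells can add autofluorescence, but a viability gate and the empty vector background address that.

The AIMP3 group should therefore show about the same percent green as the control siRNA group, with a background-subtracted ratio near 1, while BRCA1 knockdown should fall well below both. As a rough estimate, controls will reach one to a few percent at this early time, giving one hundred to a few hundred green events per 10,000. A small AIMP3 dip would not by itself indicate a repair role, and the booking can go ahead as planned.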